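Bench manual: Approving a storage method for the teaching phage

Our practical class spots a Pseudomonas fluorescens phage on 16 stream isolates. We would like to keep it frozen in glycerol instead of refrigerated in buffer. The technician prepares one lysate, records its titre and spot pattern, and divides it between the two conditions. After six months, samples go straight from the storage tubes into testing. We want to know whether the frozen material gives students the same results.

1. **Titre both samples on the usual indicator and compare them directly.** Loss of viable phage is the main risk here. Divide each titre by its starting value, allowing for dilution, to obtain survival.

2. **Use the existing material without adding a second propagation host.** That precaution matters when stocks are grown on different strains, which can move coverage from around 10% to as much as 70% of a panel. Identical phage sequences, CsCl cleanup and matching restriction-modification annotations offer no assurance in that case. These tubes hold a single lysate that has not been regrown, so their host history is the same.

3. **Adjust to equal titre and spot all 16 isolates in triplicate on one day.** This prevents a weaker dose from looking like a narrower range. Note clear, turbid and absent zones.

4. **Compare the patterns isolate by isolate.** Expect agreement, apart from occasional borderline zones. Repeat any mismatch with phage-free storage medium as a control.

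5. **Approve freezing if the patterns agree and enough phage survives for the class.** Reproducible losses can be attributed to storage.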